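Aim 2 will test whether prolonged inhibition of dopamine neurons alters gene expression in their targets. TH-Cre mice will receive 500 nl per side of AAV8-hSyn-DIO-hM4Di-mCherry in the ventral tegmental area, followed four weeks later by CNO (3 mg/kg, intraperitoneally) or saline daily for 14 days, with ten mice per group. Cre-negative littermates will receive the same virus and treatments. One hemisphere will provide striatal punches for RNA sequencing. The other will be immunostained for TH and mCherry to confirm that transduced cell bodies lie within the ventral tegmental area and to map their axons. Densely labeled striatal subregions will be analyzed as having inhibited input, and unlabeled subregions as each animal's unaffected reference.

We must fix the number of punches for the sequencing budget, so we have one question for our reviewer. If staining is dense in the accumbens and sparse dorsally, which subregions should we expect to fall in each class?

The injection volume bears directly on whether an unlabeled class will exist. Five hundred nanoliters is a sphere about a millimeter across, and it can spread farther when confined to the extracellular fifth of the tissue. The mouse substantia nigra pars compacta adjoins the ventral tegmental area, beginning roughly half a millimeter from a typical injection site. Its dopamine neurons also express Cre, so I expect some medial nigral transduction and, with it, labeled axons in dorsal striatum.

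But would all of those axons show up? The mCherry is fused to hM4Di, so the stain reports where a membrane receptor accumulates. Some branches may carry too little to detect even with antibodies. Systemic CNO acts at the cell body and can reduce output through those branches regardless. Sparse dorsal staining is therefore compatible with substantial inhibited input, whether it comes from tegmental or nigral cells.

I would class the accumbens core and shell as expected to have inhibited input, and leave both dorsomedial and dorsolateral striatum unassigned. Before naming any reference region, inject a few TH-Cre mice with Cre-dependent unfused mCherry, matching serotype, promoter, titer, volume and expression time, and stain them identically. Wherever that label extends, treat the tissue as potentially affected.

For the budget, take one accumbens and one dorsal punch per mouse, giving 80 libraries across four groups of ten. Analyze both as outcomes, comparing CNO with saline within each region and subtracting the corresponding difference in Cre-negative littermates.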